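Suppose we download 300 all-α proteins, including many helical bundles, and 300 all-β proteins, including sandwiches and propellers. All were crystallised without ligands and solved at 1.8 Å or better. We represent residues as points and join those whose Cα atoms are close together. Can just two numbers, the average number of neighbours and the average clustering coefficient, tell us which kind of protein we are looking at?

Try a whole series of joining distances before you judge those numbers. Cover 5.0 to 8.5 Å, move in tenths between 5 and 6, and leave the backbone neighbours connected.

Why take the trouble? The conventional choice, 7 Å or more, piles the classes on top of each other. Come down to about 5.5 Å and most proteins sort correctly. The likely reason is that a helical turn still makes triangles at that distance, whereas an extended sheet seldom does. Go on down to 5.0 Å and even the helices lose theirs.

For every network, the average degree is twice the edges divided by the nodes. A node's clustering is the fraction of its neighbour pairs that are themselves joined, and you average that over the protein. Feed both numbers into a logistic regression at each distance. Pick the distance using training proteins alone, then score each class on unseen families, since reusing proteins flatters the result.

Tell your reader how narrow the successful interval was, and make no promises for folds that mix helices with sheets.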